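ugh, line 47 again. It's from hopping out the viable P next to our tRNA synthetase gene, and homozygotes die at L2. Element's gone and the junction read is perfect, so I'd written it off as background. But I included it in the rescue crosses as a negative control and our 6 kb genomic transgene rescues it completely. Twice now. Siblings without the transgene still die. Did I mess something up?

Probably not. Two complete rescues with dying siblings are good evidence that line 47 lacks something your 6 kb supplies, most likely the synthetase. It's the perfect junction read I'd question. These are the possibilities, likeliest first:

1. You sequenced the balancer. If the DNA came from balanced adults, a deletion removing either primer site would leave only the wild-type copy to amplify. Rebalance over a GFP balancer, pick nonfluorescent L1 larvae, and repeat the PCR with an unlinked control amplicon. If the junction product disappears, step outward every 1 kb or so until you can amplify across the deletion.
2. The junction really is clean, but there's a second lesion nearby. An excision line can carry an indel of just a few bases 1 to 2 kb from the site, possibly from a local hop or faulty repair. If your read already came from homozygous larvae, this becomes my best bet. Amplify the whole 6 kb region in overlapping pieces, watching for a piece that fails or changes size, and sequence every piece, since a tiny indel looks normal on a gel. Compare with the parent line to exclude polymorphisms, and confirm any change unique to 47, even a noncoding one, with an independent PCR.
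3. The lesion affects another gene on the transgene. Check the annotation for anything else in the fragment, including small noncoding RNAs. If there is a candidate, test rescue with a synthetase cDNA or a version of the fragment with the synthetase frameshifted.

Do the larval PCR first, using animals without the transgene. The rescued adults are a tempting source of homozygous DNA, but the transgene will give you a wild-type read for anything it covers.

In parallel, cross 47 to a deficiency for the region and to an independent synthetase allele if there is one. Lethality over both, rescued by the transgene, would settle it. If the genetics agree but sequencing the 6 kb finds nothing, use whole-genome sequencing to look for a rearrangement or a more distant regulatory change.

Death at L2 fits a strong synthetase allele running out of maternal product, so keep 47 and use the siblings without the transgene as your negative control. I'd also retest any other lethals you wrote off because of a clean junction, since you may have more alleles than you thought.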